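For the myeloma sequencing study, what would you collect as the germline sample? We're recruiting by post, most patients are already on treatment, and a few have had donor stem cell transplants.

I'd collect saliva in a 2 ml stabilising kit such as Oragene. It posts at room temperature, usually yields plenty of DNA and rarely contains appreciable myeloma. Ask for no food or drink for 30 minutes beforehand, and offer sponge kits for dry mouths.

For donor transplant recipients, use stored pretransplant DNA with little tumour in it, or ask for clippings from all ten fingernails. Their blood will be donor derived, and saliva and cheek swabs mixed. Nail DNA is fragmented and can contain some donor DNA, so check it by STR typing, with cultured skin fibroblasts as the fallback. Autologous transplant patients can give saliva.

Saliva contains many leucocytes, so clonal haematopoiesis can show up after treatment. Putting a nail envelope in every kit gives you a cheap second tissue for checking.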